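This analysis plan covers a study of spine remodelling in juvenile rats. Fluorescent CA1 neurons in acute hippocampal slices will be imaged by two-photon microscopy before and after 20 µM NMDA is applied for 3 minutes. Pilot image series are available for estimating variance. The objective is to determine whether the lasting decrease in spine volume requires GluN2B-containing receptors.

Most investigators would begin by comparing Ro 25-6981 with vehicle. We will not rely on that contrast, because agonist binding to GluN2B can drive shrinkage without ion flow. Allosteric inhibition can therefore remove half the current and none of the shrinkage.

Our primary contrast will be vehicle versus 2 µM conantokin-G, a competitor at the GluN2B glutamate site, present from 40 minutes before recording until imaging ends.

The outcome will be F/F₀ at 50–60 minutes after NMDA. F is integrated spine fluorescence corrected for background and overall brightness, and F₀ is its 30-minute baseline mean. Experiments with fitted baseline drift above 7% will be excluded. Rats will be the replicates, initially eight or nine per group, adjusted for pilot variance.

Because this rationale comes from mice, we will verify that D-APV prevents shrinkage and MK-801 spares it. Should MK-801 prevent it, ion flow is probably required and Ro 25-6981 may be informative.

Protection by conantokin-G will be reported as support for GluN2B dependence, acknowledging its incompletely characterized selectivity and its inhibition of mixed GluN2A/GluN2B receptors.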